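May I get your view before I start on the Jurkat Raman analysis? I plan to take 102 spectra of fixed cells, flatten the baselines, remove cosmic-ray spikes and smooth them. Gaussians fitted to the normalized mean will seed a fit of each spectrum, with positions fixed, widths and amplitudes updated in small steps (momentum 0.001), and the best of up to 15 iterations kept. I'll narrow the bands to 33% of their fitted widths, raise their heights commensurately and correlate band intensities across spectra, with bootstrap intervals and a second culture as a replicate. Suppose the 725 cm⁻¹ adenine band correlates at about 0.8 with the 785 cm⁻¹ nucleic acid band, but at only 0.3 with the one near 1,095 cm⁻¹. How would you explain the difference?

I start with what scatters at each position. The 725 and 785 cm⁻¹ bands are dominated by nucleic acid ring vibrations, with some choline near the first and backbone signal in the second. Both should track how much nucleic acid lies in the focus. Near 1,095 cm⁻¹, I have the nucleic acid phosphate stretch, but also phospholipid phosphate, lipid C–C, protein and carbohydrate modes, plus a broad background if the substrate is glass.

Could that mixture explain the gap? Reducing 0.8 to 0.3 takes unrelated variation with roughly 2.5 times the standard deviation of the clean band. Less is needed if lipid rises as nucleic acid falls, which is likely when normalized spectra sample different proportions of nucleus and cytoplasm. So I could see this pattern even if bases and backbone were perfectly coupled.

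I also wonder whether processing could create it. Narrowing to 33% and tripling the height multiplies each amplitude by a constant, leaving its correlations unchanged. Fitting can trade intensity between neighbours, but fixed positions and small updates restrain that, and it would need to swamp the real variation. I would expect it mainly to inherit the existing overlap, which narrowing cannot undo.

My explanation is therefore that 725 and 785 cm⁻¹ share a nucleic acid source, while 1,095 cm⁻¹ is a mixed band, most likely diluted by lipid. I would confirm that the pattern appears in simple integrals of the unfitted spectra, and that the 1,095 cm⁻¹ variation unexplained by 785 cm⁻¹ tracks the lipid-rich bands near 1,300 and 1,440 cm⁻¹.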